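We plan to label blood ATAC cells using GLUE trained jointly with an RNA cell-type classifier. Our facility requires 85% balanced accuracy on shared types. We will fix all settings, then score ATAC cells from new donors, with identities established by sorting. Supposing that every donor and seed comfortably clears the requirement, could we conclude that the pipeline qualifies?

Your model learns labels from one measurement and applies them to another. When those labels help shape the common space, transfer can suffer, probably because the space favours distinctions that the second measurement lacks. With GLUE, an RNA classifier tends to lower ATAC accuracy, so unsupervised integration followed by nearest neighbours is the normal starting point.

That could mislead you if you judged success on RNA, or claimed that supervision helped. But you are asking whether a fixed pipeline clears a fixed bar on independently identified ATAC cells, and any loss is already included in that score. So yes, run the test as planned and, if it passes, report that the pipeline qualifies for those types.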